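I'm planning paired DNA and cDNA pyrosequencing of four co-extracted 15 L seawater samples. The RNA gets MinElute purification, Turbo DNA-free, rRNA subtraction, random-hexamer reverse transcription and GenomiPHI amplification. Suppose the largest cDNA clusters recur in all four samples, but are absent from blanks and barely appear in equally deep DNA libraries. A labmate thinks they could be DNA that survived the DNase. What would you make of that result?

If I imagine having wrongly called these clusters transcripts, the step I would revisit is amplification, because GenomiPHI copies surviving DNA as well as cDNA. Blanks cannot reveal that, since they contain no sample DNA. But ordinary carryover should roughly resemble the DNA libraries, with reads scattered across the abundant genomes. To produce these clusters, the same rare sequences would have to be enriched by orders of magnitude in four separate preparations. Random survival and amplification jackpots would not do that, so the paired libraries argue strongly against bulk carryover.

The exception I can see is a small, circular, single-stranded DNA, such as a viral genome. It could accompany RNA through purification, be digested less efficiently, amplify very well by rolling circle, and be underrepresented in a library made from double-stranded DNA. That would pass all the planned controls. However, it would have to be present in all four samples and survive Turbo DNase without a single cut. This is possible for an occasional cluster, but is a less likely general explanation than abundant cellular RNA. Such a cluster should also assemble into a complete circle, often with a replication gene, rather than cover one transcript-sized region.

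High abundance in cDNA with scarcity in DNA is exactly what a strongly transcribed locus should give, since it is a tiny fraction of community DNA but can produce many RNA copies per cell.

I would therefore read the clusters as most likely real, abundant transcripts, and consider your labmate's explanation unlikely. They may well be small noncoding RNAs or residual structural RNAs, so I would check that before calling them messages. Amplification makes the cDNA-to-DNA ratios only semiquantitative. Running qPCR for a few leading clusters on unamplified aliquots, with and without reverse transcriptase, would settle the remaining doubt.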